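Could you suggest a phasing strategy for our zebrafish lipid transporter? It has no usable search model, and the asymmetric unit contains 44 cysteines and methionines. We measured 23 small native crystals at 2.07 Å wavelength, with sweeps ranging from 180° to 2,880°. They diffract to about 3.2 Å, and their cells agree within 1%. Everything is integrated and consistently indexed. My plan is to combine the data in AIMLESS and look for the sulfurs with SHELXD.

Make phenix.scale_and_merge your main merging route. Your Bijvoet differences are about 1%, and errors left by conventional scaling can hide them however many observations you average. Local scaling with weighting that preserves anomalous differences can make the same images solvable.

Supply all 23 unmerged data sets with Friedel mates separate, including those with no anomalous correlation of their own. Set minimum_datafile_fraction to 0.05, or below your smallest-to-largest ratio of observation counts, because the default of 0.30 would drop your short sweeps.

Hope for an overall half-set anomalous correlation of roughly 0.6 or more, multiplicity in the hundreds, and overall I/σ well above 100. If the new merge remains weak, add long, low-dose sweeps from good crystals.

Pass the intensities to SHELXC, cut where d″/σ falls to about 1.3–1.4, and run up to 10,000 SHELXD trials. Look for a detached high group on the CCall against CCweak plot, and confirm it by density modification.

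The evidence for this advice is narrow, so run your AIMLESS merge alongside and compare the searches.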